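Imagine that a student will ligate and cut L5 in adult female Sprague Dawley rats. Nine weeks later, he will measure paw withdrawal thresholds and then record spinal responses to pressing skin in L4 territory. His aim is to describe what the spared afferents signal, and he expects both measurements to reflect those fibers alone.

1. Why does his design fail to isolate spared afferents?

The cut L5 nerve regrows around its ligature. It carries sciatic impulses by two weeks, reinnervates the paw at around three to four, and remains connected for at least ten. Choosing L4 skin does not ensure that L5 fibers are avoided.

2. Would a low withdrawal threshold reveal which fibers carry the signal?

It would not. A role for regenerated L5 afferents in carrying that signal is unproven, and so is the possibility that L4 carries it all. He should report the thresholds without assigning them to either group.

3. How can he obtain spinal responses that belong to spared fibers?

He must exclude or interrupt the L5 route. Excluding it means inspecting the ligature's ventral side and showing that sciatic stimulation drives the L4 root but not L5. At nine weeks he should expect a connection, so he should finish the behavioral tests, free the stump and all regrowth, and re-cut at the initial injury site. With evoked L5 responses abolished, he should record immediately.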